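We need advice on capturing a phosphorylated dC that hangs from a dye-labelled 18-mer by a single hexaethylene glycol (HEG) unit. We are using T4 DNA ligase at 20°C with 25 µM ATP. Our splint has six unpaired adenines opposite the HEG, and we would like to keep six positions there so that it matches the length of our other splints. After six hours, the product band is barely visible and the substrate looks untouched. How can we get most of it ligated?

Keep the six positions if you must, but make them thymidines. Expect that swap to raise your yield by tens of times. HEG normally bridges about 19 Å, and a stack of six adenines stretches about 29 Å. Thymidines appear able to bulge out and let the ends meet. Waiting longer with adenines is unlikely to get you near completion.

Better still, shorten the spacer to two thymidines, which match the tether, and restore the overall length with four bases at an outer end of the splint. Try both designs, because this guidance comes from a single short junction and the bulging has not been seen directly.

Your ATP is suitably low. Use 4 µM ligase with 3.3 µM substrate, adding splint and acceptor at 1.25 equivalents each. Take samples through 20 hours, since the longer spacer will probably need overnight incubation. On a denaturing gel, measure product, remaining substrate and the adenylate just above it. A splint mismatched at the dC should give around a hundredth as much product.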